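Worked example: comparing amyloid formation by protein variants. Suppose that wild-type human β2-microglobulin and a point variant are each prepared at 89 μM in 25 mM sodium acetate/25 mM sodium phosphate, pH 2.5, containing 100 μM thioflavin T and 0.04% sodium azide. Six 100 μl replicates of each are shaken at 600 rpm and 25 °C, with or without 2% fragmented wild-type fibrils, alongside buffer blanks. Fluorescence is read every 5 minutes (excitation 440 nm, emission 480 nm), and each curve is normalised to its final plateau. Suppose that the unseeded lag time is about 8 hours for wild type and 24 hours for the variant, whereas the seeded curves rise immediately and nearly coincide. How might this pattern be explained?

The simplest explanation is that the variant is slower to nucleate new fibrils, but adds to existing wild-type fibrils about as readily as the wild-type protein does.

In an unseeded reaction, soluble protein must first form nuclei. These elongate, and the fibrils multiply through breakage during shaking and possibly through nucleation on their surfaces. The lag ends when enough fibril has accumulated to give measurable thioflavin T fluorescence. A lag of 24 hours instead of 8 could therefore, on its own, reflect slower nucleation, growth or multiplication.

Seeding separates these possibilities. Fragmented fibrils provide many growing ends from the start, bypassing primary nucleation, which is why both curves rise immediately. If the variant elongated much more slowly, or fitted the wild-type template poorly, its seeded curve would fall behind. Since the curves nearly coincide at the same protein and seed concentrations, growth on these seeds must be similar, and the difference lies mainly in getting fibrils started. At pH 2.5, β2-microglobulin is largely unfolded, so the substitution probably alters early self-association or the conformations that lead to a nucleus.

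Could normalising each curve to its plateau have created this pattern? Normalisation removes differences in final brightness, which may arise from fibril yield or dye binding, but it leaves the time axis untouched. It cannot turn a slow approach to the plateau into a fast one, or produce a 16-hour delay, so the kinetic comparison stands.

The threefold longer lag should not be read as a threefold lower nucleation rate. When fibrils multiply as they grow, lag time depends only weakly on primary nucleation, and the underlying change may be considerably larger. Under these conditions, the substitution hinders the spontaneous initiation of amyloid while leaving elongation of wild-type seeds essentially intact.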